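This entry covers adding acidic, phenolic or very polar analytes to a urine LC-MS/MS method that uses polymeric solid-phase extraction. Assuming that a new analyte will behave like the rest of the panel can overestimate its recovery roughly tenfold.

With an acidic wash, drying and ethyl acetate elution, Oasis HLB (60 mg) loses about nine-tenths of 4′-hydroxy-3-phenoxybenzoic acid, which Bond Elut Plexa (30 mg) recovers fully. Bisphenol S, diphenyl phosphate and perfluorooctanoic acid also recover much worse on HLB. The ranking reverses for 5-hydroxy-imidacloprid, which HLB recovers fully and Plexa mostly loses.

HLB's pyrrolidone groups may hold certain acids and phenols too tightly for ethyl acetate to release them. Alternatively, its larger bed may stay wetter and hinder elution. Why Plexa loses 5-hydroxy-imidacloprid is unknown.

For the four analytes that HLB loses under these conditions, use Plexa. One way to run it is to wash with 1 mL of 1% formic acid in 5% methanol, dry, and elute with 1 mL of ethyl acetate.

For each new analyte, compare both sorbents in pooled urine, with the rest of the panel included. In this comparison, double the wash and eluent volumes for 60 mg HLB to match its bed mass. For each sorbent, prepare a reagent blank, a urine blank, three aliquots spiked before extraction, and three spiked after elution but before evaporation. Calculate percent recovery as 100 × pre-extraction spike area / post-extraction spike area. Spike a labeled analog if the urine already contains the analyte.

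If neither sorbent suits the panel, locate the loss by analyzing the load effluent, the wash and a second elution with methanol. Analyte in the first two indicates poor retention, whereas analyte in the last makes another eluent the first thing to try. Measure ion suppression separately against a solvent standard before setting spike levels, since even a fully recovered analyte can lose most of its signal.

These rankings hold for urine with these cartridges and this type of protocol. Chemical class alone does not predict them, and most analytes, including some acids, phenols and polar neutrals, recover well on either sorbent. With another matrix, bed mass, wash or eluent, measure recovery before paying for a sorbent change.

By default, keep your sorbent when measured recovery is near 100%. Where losses are large, switch to the one that best recovers the analytes needing the most sensitivity.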